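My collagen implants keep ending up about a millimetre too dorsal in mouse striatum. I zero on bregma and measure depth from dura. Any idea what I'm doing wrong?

Most likely, the collagen is following the needle back up. Hold the plunger fixed while retracting the needle at about 0.5 to 1 mm per minute, then wait a few minutes before removing the plunger. If you're injecting liquid collagen, allow five to ten minutes for gelation before withdrawing.

Also check your geometry. A solid implant extends upwards from the tip, so a 2 mm implant has its centre 1 mm above your coordinate. Confirm that your depth was specified from dura, zero on the undimpled surface, and nick the dura before entering.

To distinguish these, implant a fresh cadaver using a dye-coated needle. A track extending below the implant indicates pullback, a short track indicates zeroing or dimpling, and an implant whose bottom is on target needs a deeper coordinate.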